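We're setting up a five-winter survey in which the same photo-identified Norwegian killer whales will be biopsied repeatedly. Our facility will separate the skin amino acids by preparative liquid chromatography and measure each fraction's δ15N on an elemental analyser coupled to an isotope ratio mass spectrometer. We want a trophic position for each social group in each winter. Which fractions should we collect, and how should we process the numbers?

Collect proline, phenylalanine and glutamic acid, plus as many others as you can resolve cleanly. Take each peak whole, since partial collection shifts isotope ratios.

Proline is the one you must not leave out. The customary glutamic acid–phenylalanine equation puts Norwegian killer whale skin at a trophic position (TP) near 2, about two levels too low, and neither a different instrument nor repeated sampling removes that error. The proline equation gives plausible values in this tissue.

1. Make the first winter a validation season. Laboratories report conflicting results, and the proline equation can put species, or diet groups in killer whale teeth, in the wrong order. Sample two groups with known, contrasting diets, such as herring specialists and frequent mammal hunters.
2. Work out their expected TPs. Multiply each prey's TP by its share of the diet, sum the products and add one.
3. Compute **TP = 1 + (Pro − Phe − 3.1)/4.5**, trying these constants before any alternatives.
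4. Also compute TP = 1 + (Glu − Phe − 3.4)/7.6, and judge both on level and order. One reference group can confirm only the level. Proline means should lie within about half a level of what the assumed diets predict, with fish-eaters on the high side.
5. Include the uncertainty of ±1.7‰ on 3.1 and ±2.2‰ on 4.5. Near TP 4 this gives a standard deviation of about 1.5 levels, which extra biopsies will not shrink.
6. Restrict the series to skin from this population.

A steady TP across winters will not rule out occasional mammal meals. To look for those, begin by clustering the profiles from all your fractions and checking them against known diets. Threonine is no substitute, as it fails to track diet in this skin.

After the first winter, commit to the proline equation if it reproduces both level and order. Run the series as a relative index if it reproduces only order, and drop the equation if it inverts the groups.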